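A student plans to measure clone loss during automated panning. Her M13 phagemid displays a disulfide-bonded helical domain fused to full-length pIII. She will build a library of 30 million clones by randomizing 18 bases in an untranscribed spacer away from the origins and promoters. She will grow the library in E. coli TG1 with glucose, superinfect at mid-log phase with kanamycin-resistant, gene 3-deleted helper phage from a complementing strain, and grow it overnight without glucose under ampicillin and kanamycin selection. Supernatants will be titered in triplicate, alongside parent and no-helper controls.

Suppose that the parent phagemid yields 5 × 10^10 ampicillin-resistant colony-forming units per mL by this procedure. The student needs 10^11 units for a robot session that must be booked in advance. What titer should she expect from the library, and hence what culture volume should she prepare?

Because the helper lacks gene 3, the phagemid must supply all the pIII on the new particles. Assembly and infectivity therefore depend on the fusion protein, and this kind of rescue often gives lower titers than an ordinary helper does. Should the student discount her estimate for that reason? She should not, because the parent was rescued with the same helper. The costs of exporting the fusion, forming its disulfides and infecting through it are already included in the measured titer.

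Next, consider why libraries often yield less than their parents. When a coding region is randomized, some variants acquire stop codons, unpaired cysteines or sequences that fold badly. With no helper pIII to compensate, those clones may produce few infectious particles. Here, however, the 18 randomized bases lie in an untranscribed spacer. Every correctly built clone makes the same protein as the parent, and even a small deletion in the spacer cannot shift its reading frame.

Could the DNA itself matter? The phagemid stays the same length, and its origins and promoters are untouched, so replication, packaging and expression should be unchanged. A rare sequence might create a promoter or an awkward hairpin, but rare clones will hardly move the bulk titer. Nor does diversity lower the yield, since each cell produces phage from its own phagemid regardless of which spacer its neighbors carry.

We can therefore expect, with good confidence, about 5 × 10^10 units per mL, subject to ordinary variation between cultures. Dividing 10^11 by that figure gives 2 mL of supernatant, containing on average about 3,300 infectious particles per clone. The culture must also carry the diversity through rescue. At a few hundred million cells per mL, 10 mL at mid-log phase holds roughly a hundred cells per clone, which is comfortable coverage.

She should book the session and prepare about 10 mL by the planned procedure. She can expect to use about 2 mL, with her triplicate titers setting the exact amount.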